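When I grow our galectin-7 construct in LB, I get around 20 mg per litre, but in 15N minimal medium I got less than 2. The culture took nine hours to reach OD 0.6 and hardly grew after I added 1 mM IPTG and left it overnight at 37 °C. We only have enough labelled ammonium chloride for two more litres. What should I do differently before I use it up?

Grow the cells in rich medium first, then transfer them to labelled medium for a cooler induction. Nine hours suggests they were already struggling, most likely from a small or unadapted inoculum, missing supplements or poor aeration, and strong overnight induction at 37 °C probably made it worse.

Grow a fresh transformant in LB to OD 0.6 to 0.8, pellet gently, wash in nitrogen-free M9 salts, and resuspend the cells from two litres in 500 mL of labelled medium. Per litre, use 1 g labelled ammonium chloride, 4 g glucose, 2 mM magnesium sulfate, 0.1 mM calcium chloride, thiamine and trace metals including iron. Check that the pH is about 7.4 and shake hard in baffled flasks no more than a fifth full. Allow an hour to recover, then induce with 0.2 to 0.4 mM IPTG overnight at 20 to 25 °C.

Rehearse this at 50 mL with ordinary ammonium chloride, comparing 1 and 2 g/L with the glucose doubled to match. Run soluble and pellet fractions on a gel. Insoluble protein calls for 18 °C, while continued poor growth means you should check for an auxotrophic strain or switch to BL21(DE3).

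If the transfer disappoints, try supplemented M9 inoculated to OD 0.1 from an overnight M9 starter. Either way, commit only 500 mL of label first and check incorporation by intact mass.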